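A Raman spectroscopist would naturally expect more sample to give more signal. Berberine, I read, clusters the silver particles that amplify its spectrum, and works best at an intermediate concentration. Higher doses weaken the signal, possibly by reversing the particles' charge so that they stay apart.

My other reading concerned bacterial extracts that make protein in a tube. Sonicating well past the optimum lowers their output, perhaps through released debris, although a warm incubation and spin help. Both methods punish the habit of adding extra to be safe.

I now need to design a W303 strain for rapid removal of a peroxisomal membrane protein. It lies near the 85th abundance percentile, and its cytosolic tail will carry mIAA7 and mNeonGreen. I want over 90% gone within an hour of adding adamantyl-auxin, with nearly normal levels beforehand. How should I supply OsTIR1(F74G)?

I have a dose to set, and a plentiful target tempts me to overshoot the useful range. Receptor is my berberine or ultrasound, and depletion is my signal. Too much might tie up target and ligase on different receptor molecules, though this remains a guess. I could lose protein early and still fail to clear it on demand. I know of no rescue like the extract's, so I should get the dose right.

I will integrate the receptor under the moderate ADH1 promoter. It is already sufficient for such targets, which can drop about 90% in 30 minutes, whereas the very strong TDH3 can worsen both basal loss and final depletion. I will use 0.5 µM adamantyl-auxin and sample for two hours. If the signal plateaus above 10%, I will compare the weaker RNR1 promoter before considering more receptor.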